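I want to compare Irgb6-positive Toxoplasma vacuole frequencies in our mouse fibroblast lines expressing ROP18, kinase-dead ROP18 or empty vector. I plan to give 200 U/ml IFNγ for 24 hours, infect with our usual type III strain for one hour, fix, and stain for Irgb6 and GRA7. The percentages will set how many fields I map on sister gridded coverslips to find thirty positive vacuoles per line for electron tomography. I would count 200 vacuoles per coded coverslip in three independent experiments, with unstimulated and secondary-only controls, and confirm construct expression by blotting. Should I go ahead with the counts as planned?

My main biological question is whether the parasite could mask the difference between lines. A type III strain supplies very little ROP18 of its own, so its vacuoles should load Irgb6 well in the vector and kinase-dead cells, leaving room for active ROP18 to reduce it. A day in 200 U/ml IFNγ should induce plenty of Irgb6, and an hour of infection allows substantial loading. Some coated vacuoles could rupture that early, but probably too few to upset the comparison, and the sister coverslips would share that loss.

GRA7 gives me a way to identify vacuoles independently of Irgb6, while the unstimulated and secondary-only samples show what negative staining looks like. A blot will not reveal patchy construct expression, which could dilute the apparent effect of ROP18. For planning the mapping, though, I need the frequency across each line as it actually grows, and that is what I will be counting.

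Three experiments give me at least 600 vacuoles per line. At 50% positive, the sampling error is about two percentage points, and finding thirty means mapping around sixty vacuoles. At 10%, I would count about sixty positives and need to map around 300. Even at 5%, I would know the frequency to about a fifth of its value, before variation between experiments, and need around 600 vacuoles, which a reasonably infected coverslip should supply. The search would become awkward near 1%. I cannot rule out suppression that strong, but these counts would reveal it before I spent any time on tomography.

I will go ahead with the counts as planned. They should be precise enough both to show a substantial difference between the lines and to set the number of fields to map for each.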